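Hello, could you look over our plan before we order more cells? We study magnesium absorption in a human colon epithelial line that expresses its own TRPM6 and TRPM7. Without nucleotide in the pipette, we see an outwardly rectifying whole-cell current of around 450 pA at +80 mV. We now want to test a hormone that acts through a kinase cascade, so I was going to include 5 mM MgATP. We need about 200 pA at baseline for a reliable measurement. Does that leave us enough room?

It probably does not. The MgATP insensitivity reported for overexpressed heteromers is a poor guide to endogenous channels. In mouse trophoblast stem cells, TRPM6 only moves the IC50 from about 1.5 to 3.2 mM. Those values come from that one cell type, so treat them as starting estimates for yours.

1. Calculate I = 450 / (1 + ([MgATP]/3.2)^1.8), with MgATP in mM. At 5 mM you would keep about 30%, or 140 pA. If TRPM6 is scarce, it could be nearer 10%.

2. Start at 1–2 mM instead, which predicts roughly 400–315 pA. Use a positive control to show that your cascade still works.

3. Match free Mg2+ across solutions. It inhibits separately, and matching it will not stop MgATP from acting.

4. Alternate nucleotide-free and candidate pipettes, reading the plateau at +80 mV after about 400 seconds. If the ratio misses the prediction, titrate MgATP and fit your own curve.

5. Confirm that high internal Mg2+ suppresses the current, then base your cell order on the amplitude and variance in the solution you finally choose.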